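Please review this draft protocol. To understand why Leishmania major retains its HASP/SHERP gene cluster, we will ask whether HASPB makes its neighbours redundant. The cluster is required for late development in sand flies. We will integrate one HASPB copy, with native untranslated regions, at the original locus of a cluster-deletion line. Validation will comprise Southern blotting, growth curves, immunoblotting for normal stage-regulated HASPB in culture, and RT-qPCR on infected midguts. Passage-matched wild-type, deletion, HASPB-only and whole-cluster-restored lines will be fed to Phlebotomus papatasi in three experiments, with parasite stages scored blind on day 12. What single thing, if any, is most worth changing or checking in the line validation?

The comparison is interpretable only if the HASPB-only line supplies HASPB where the cluster is needed, inside the fly. The construct first has to land correctly, and Southern blotting establishes its position and copy number. Transfection and culture could then reduce fitness, but growth curves, passage matching and the whole-cluster-restored line address that reasonably well.

Next the gene must yield RNA. Leishmania transcribes polycistronically and controls expression largely through RNA processing, stability and translation. The native locus and untranslated regions favour normal behaviour, though a lone copy has lost its surroundings in the tandem array. Midgut RT-qPCR will reveal whether the transcript accumulates in the vector, so failure at that step is covered.

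The transcript must then be translated, and the protein acylated and delivered to the membrane. Here the evidence switches to culture. The immunoblot shows that the construct can make stage-regulated protein in medium, but differentiation in a flask does not reproduce all the signals of the midgut, and transcript abundance is an unreliable guide to protein in this organism. The line could therefore pass every listed test while making little HASPB in the fly.

That gap matters at the final scoring. Successful rescue would largely speak for itself. Failed rescue would be read as evidence that the neighbouring genes are required, when HASPB protein might simply have been missing. The whole-cluster line cannot separate these explanations, because it expresses HASPB from a different construct, and blinding and replication would only reproduce the ambiguity.

The main remaining risk is thus a false conclusion that HASPB is insufficient. The most valuable addition is HASPB immunofluorescence on parasites from infected midguts, comparing level and localization with the wild-type and whole-cluster lines, with the deletion line defining background. Sampling should begin when the protein first appears in wild type and compare like stages, so that developmental arrest is not itself mistaken for failed expression.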